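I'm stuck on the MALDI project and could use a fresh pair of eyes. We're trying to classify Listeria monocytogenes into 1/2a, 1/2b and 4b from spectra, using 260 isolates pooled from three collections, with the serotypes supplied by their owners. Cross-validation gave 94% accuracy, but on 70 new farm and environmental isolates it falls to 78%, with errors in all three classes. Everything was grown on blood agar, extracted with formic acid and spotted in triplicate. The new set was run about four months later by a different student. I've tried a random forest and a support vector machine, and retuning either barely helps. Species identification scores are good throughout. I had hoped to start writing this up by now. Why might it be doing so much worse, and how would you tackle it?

My best bet is that the 94% is optimistic because the model partly learned collections or run dates. Two algorithms failing alike points to the data, so I'd stop tuning and check these in order.

1. Look for leakage and confounding. Keep each isolate's triplicates in one fold, and do feature selection within training folds. Tabulate serotype against collection, then hold out each collection in turn. If accuracy falls to around 78%, you've probably found the explanation and a more honest estimate.

2. Test for a batch shift. Good species scores don't exclude one, because serotype differences are much subtler. Have the second student regrow and run about 15 original isolates alongside 15 new ones, randomised on one target. If the old isolates now fail with a model trained without them, standardise culture age, matrix and calibration, realign the peaks, and train across days and operators.

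3. Consider unfamiliar clones. MALDI mostly sees ribosomal and other abundant proteins, so it tracks ancestry rather than the antigens themselves. Farm isolates may include clones or lineage III strains missing from training. If the old isolates rerun well, sequence some failures, broaden the training set and allow an unassigned call.

4. Verify the labels. Owners may have mixed agglutination and PCR results, and the new labels could be wrong too. Run serogroup PCR on the roughly 15 errors, some correct calls and a sample from each collection. Settle disputed 1/2b results by core-genome typing or full O and H serology, since some 4b and 1/2a strains give the 1/2b bands after losing or gaining marker genes. Relabel only on that independent evidence.

Start with the regrouped validation and a confusion matrix, which take an afternoon. Confusion between 1/2b and 4b is expected because both are mainly lineage I, whereas frequent errors involving 1/2a point more towards batch or label problems.

If 1/2b and 4b remain inseparable, report a lineage classifier with PCR follow-up. That is still worth writing up, including the drop on external validation. If you use the 70 to improve the model, collect a fresh set for the final test.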